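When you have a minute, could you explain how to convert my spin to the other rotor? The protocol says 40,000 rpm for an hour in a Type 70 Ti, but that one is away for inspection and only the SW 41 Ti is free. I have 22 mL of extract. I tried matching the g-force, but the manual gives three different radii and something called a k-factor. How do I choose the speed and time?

Run the SW 41 Ti at 40,000 rpm for one hour. Assuming this is a pelleting spin, the two rotors are almost equivalent at that speed.

Match the k-factor rather than the g-force, because it combines speed and the distance particles travel. Lower k means faster pelleting.

- At reduced speed, k = rated k × (maximum rpm / actual rpm)².
- At 40,000 rpm, k is about 135 for the Type 70 Ti (rated 44) and 130 for the SW 41 Ti (rated 124).
- The equivalent time is 60 × 130/135, or 58 minutes.

Split your extract between two 13.2 mL tubes and top up with buffer to 2 to 3 mm below the rim, since underfilled thinwall tubes can collapse. Balance them in opposite positions and hang all six buckets. Your pellet will be at the very bottom.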